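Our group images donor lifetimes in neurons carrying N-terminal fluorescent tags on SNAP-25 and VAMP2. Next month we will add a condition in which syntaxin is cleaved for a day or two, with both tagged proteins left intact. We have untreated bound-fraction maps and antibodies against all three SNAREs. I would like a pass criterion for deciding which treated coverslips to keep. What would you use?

Judge the treatment by the axon shafts, where binding should fall almost to background, and confirm syntaxin loss by immunostaining. Requiring boutons to go dark would reject your successful coverslips.

Shaft signal comes from cis complexes left by fusion, so it disappears after prolonged silencing. Boutons hold an additional pool, and SNAP-25 and VAMP2 remain about 15% bound there without intact syntaxin. They probably form binary complexes with help from the active zone, though that mechanism is inferred. Their proximity says nothing about readiness to release.

Set up the criterion in this order:

1. Calibrate acceptor expression by staining and compare cells at similar, near-endogenous levels, since more acceptor raises the bound fraction.
2. In your untreated maps, subtract neighbouring vesicle-free shaft from each bouton. Treated boutons should settle near the average difference.
3. Keep coverslips that have lost syntaxin and shaft binding, even when hotspots are obvious.
4. If you suspect crowding, image a homotypic pair such as syntaxin/syntaxin in uncleaved cells, which should give negligible binding.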